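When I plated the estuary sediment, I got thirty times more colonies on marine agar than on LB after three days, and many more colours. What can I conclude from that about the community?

You can conclude that far more of the culturable, fast-growing aerobes form colonies on marine agar, and the colours suggest a wider range of them. The likeliest reason is a community adapted to sea salts, but LB is also richer, which inhibits many sediment bacteria, so you can't credit salinity alone.

Colour is only a rough guide to diversity because pigmentation varies with medium, and plates typically recover around 1% or less of sediment cells.

To separate salts from richness, plate one dilution series in triplicate on full and one-fifth strength LB nutrients, each with either the usual NaCl or sea salts, alongside marine agar. Count at 3, 7 and 14 days. For actual community composition, freeze some sediment for 16S amplicon sequencing.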